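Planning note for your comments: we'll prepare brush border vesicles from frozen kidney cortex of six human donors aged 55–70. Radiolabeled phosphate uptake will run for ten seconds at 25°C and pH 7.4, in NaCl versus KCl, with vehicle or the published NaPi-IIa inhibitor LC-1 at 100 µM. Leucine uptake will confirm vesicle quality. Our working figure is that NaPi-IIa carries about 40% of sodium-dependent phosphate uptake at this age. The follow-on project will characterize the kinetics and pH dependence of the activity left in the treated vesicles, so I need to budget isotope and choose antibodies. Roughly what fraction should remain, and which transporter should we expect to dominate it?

Simple subtraction predicts that 60% of sodium-dependent uptake will remain, with NaPi-IIc the obvious candidate and PiT-2 contributing less. That requires the working figure to be right, the vesicles to function, and LC-1 to block human NaPi-IIa while sparing the other carriers.

Freezing damage should be revealed by leucine uptake, and the KCl condition accounts for sodium-independent uptake and binding. Ten seconds at 25°C is a reasonable approximation to an initial rate. Donor variation will move the percentage, but six donors will show that spread.

Nothing in the design tests inhibitor selectivity. Publication as a NaPi-IIa inhibitor does not establish that a compound spares human NaPi-IIc at 100 µM. The two proteins are close relatives, and at such a high concentration even a considerable preference for one can be overwhelmed. LC-1's actual margin cannot be established from the information given. If it blocks both, leucine transport could remain normal, and the extra inhibition would simply be credited to NaPi-IIa. The follow-on project would then study a smaller residue, probably enriched in the unrelated PiT carriers, under the wrong name. Antibodies would not expose the mistake, because inhibited NaPi-IIc would still be present in the membrane.

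The safer expectation is therefore that substantially less than 60% will remain, with PiT-2 the leading candidate if NaPi-IIc is also blocked. This is a tentative inference from concentration and relatedness. Isotope should be budgeted for a residue of only 10 to 20%, as a planning allowance. Before antibodies are ordered, LC-1 should be titrated up to 100 µM against expressed human NaPi-IIa and NaPi-IIc. Only if it blocks the first and spares the second should the plan revert to roughly 60%, dominated by NaPi-IIc.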